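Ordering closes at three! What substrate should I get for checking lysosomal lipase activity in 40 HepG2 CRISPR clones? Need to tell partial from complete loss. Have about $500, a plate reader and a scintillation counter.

Order 4-methylumbelliferyl palmitate, plus Lalistat 2 to subtract the other esterases in HepG2. Add cardiolipin and free 4-methylumbelliferone standard if you don't have them. The smallest packs should come in around your budget. If the palmitate is out of stock, get the oleate. Radiolabelled triolein costs more and is much slower for 40 clones.

When it arrives:

1. Harvest clones at similar confluence, lyse in 1% Triton X-100, and equalise the protein.
2. Preincubate 2 to 5 µg per well in black plates for 10 minutes with DMSO or 10 µM Lalistat 2, in triplicate.
3. Incubate for 30 minutes at 37 °C in 100 µL of 0.1 M acetate, pH 4.0, with about 0.25 mM substrate, 0.02% cardiolipin and 0.7% Triton X-100.
4. Add 100 µL of 1 M Tris, pH 8, and read promptly at 360 nm excitation and 450 nm emission.
5. Express the inhibitor-sensitive signal as a percentage of parental cells on the same plate.

Include parental lysate at 100, 50, 25, 10 and 5% to confirm linearity and your detection limit. Retest apparent nulls with more protein, and sequence the ones you keep, since ordinary clonal variation can mimic partial loss.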